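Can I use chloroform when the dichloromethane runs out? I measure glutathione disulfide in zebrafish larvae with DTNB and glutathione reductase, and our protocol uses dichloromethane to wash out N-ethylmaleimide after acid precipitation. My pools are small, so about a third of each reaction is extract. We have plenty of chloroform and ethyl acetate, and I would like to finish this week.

Get some 1-octanol instead. At your loading, dichloromethane already slows the reductase by about half, probably through solvent dissolved in the extract. Chloroform is worse, and ethyl acetate is much worse. Extracting your standards too corrects the calibration but leaves the signal weak.

Wash three times with five volumes of octanol, shaking for two minutes and spinning each time. Discard the **top** layer. Expect to keep roughly 95% of the rate, with nothing to evaporate. Evidence across enzyme sources is thin, so run a washed standard beside one in buffer.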